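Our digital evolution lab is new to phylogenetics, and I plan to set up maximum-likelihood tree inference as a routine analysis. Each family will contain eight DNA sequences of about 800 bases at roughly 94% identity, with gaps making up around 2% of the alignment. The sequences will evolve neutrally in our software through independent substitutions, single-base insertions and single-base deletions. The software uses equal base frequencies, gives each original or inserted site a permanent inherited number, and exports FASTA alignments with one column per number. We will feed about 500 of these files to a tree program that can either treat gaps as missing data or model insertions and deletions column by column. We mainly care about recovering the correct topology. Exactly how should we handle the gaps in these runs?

Treating gaps as missing data is customary, but it discards evidence, so the question is whether the usual reasons for doing so apply here.

One reason is that alignment programs misplace gaps, often in ways that favor their guide tree. These files avoid that problem because inherited site numbers make every column truly homologous. Even independent insertions at the same location receive different numbers and cannot masquerade as one shared event.

Another is that a column-by-column model counts one long insertion or deletion as many independent events. Here every event involves one base and occurs independently, so that overcounting does not arise. Gaps also represent real absence rather than incomplete sequencing, and neutrality excludes convergence driven by selection.

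Some mismatch could remain. The program may allow a deleted site to reappear, which the simulator never does. At 94% identity, however, repeated events in a column should be rare, so this seems more likely to affect rate estimates than topology. Occasional parallel deletions are something a likelihood model already accommodates.

The gaps might also be too few to matter. An alignment contains about 8 × 800 × 0.02 = 128 gap characters. With at most seven per occupied column, that means at least 128/7, or about 19, affected columns. Only some will mark internal branches, but among such similar sequences a short branch may have few substitutions or none, and one shared insertion or deletion could resolve it.

All 500 runs should therefore use the column-by-column insertion and deletion model, with its rates estimated from the data, on the alignments exactly as exported, without realigning or trimming gapped columns. The expected result is the same topology for many families and a modest gain in accuracy where internal branches are short. Confidence in the choice is high, although the size of the gain is uncertain.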